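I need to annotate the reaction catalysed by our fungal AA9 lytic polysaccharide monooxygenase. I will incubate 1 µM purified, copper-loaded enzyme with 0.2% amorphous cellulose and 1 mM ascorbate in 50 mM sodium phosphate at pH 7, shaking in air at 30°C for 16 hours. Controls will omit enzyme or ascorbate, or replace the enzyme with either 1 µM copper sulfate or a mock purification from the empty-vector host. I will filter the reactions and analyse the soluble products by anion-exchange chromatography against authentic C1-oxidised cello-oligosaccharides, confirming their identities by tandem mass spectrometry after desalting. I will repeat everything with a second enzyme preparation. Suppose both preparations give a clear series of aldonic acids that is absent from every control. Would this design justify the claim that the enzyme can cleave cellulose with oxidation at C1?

Ascorbate and copper in air generate reactive oxygen species that can damage polysaccharides, so oxidised sugars alone would not prove enzyme catalysis. The copper sulfate control tests that chemistry at the same metal concentration, and the enzyme-free control covers trace metals and anything already in the cellulose. If neither gives the aldonic acid series, free-metal chemistry is a poor explanation, especially as radical attack should give a much less orderly mixture.

A contaminating protein deserves thought because I am assigning the activity to one enzyme. A cellulase would release ordinary oligosaccharides, which something else would then have to oxidise. Cellobiose dehydrogenase could do that, but it should not need ascorbate, and host enzymes should also appear in the mock purification. A series that requires both my protein and reductant, in two separate preparations, leaves little room for this account.

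The ascorbate that activates the enzyme also supplies hydrogen peroxide as it oxidises. Peroxide can drive cleavage, but it can also destroy the copper site, particularly when the enzyme is not bound to substrate. Over 16 hours the reaction may well stop early, through damage or exhaustion of reductant. That would spoil a rate estimate and make a blank result hard to interpret. Here it could only reduce the yield of products that I have clearly detected, and my claim does not specify whether oxygen or peroxide is the cosubstrate.

Could I be misnaming the peaks? Products oxidised at C4 can share masses with those oxidised at C1, but coelution with authentic standards, together with fragmentation, distinguishes them. Filtering discards oxidised ends left on the insoluble cellulose, which again only understates the activity. I would not infer that C4 oxidation never occurs, or that crystalline cellulose is attacked equally well, and the proposed wording asserts neither.

With that result I would be confident in the claim. I would run the design unchanged and annotate the enzyme as able to cleave cellulose with oxidation at C1, recording amorphous cellulose and ascorbate as the conditions tested.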